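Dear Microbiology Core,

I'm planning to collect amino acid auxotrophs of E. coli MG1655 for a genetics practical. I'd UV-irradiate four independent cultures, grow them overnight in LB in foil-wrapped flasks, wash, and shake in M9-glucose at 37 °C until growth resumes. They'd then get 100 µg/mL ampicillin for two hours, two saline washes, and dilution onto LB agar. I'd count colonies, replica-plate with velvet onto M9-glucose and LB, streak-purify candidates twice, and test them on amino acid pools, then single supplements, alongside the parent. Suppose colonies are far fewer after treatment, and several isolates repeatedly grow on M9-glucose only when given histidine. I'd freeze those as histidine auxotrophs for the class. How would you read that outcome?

Let's follow a histidine mutant through the procedure. After irradiation, the foil limits light-driven repair, and overnight growth in LB lets the mutation become fixed and the old enzyme dilute away. Washing and shaking in M9-glucose then exhausts its histidine, so it stalls while the prototrophs resume growth. Ampicillin kills cells that are building wall and largely spares stalled ones. A large fall in colony count is therefore what we expect, although that fall alone identifies nothing.

Could leftover LB, or nutrients from lysing cells, feed the mutants and expose them to killing? The wash, the period in minimal medium and the short treatment all limit that. In any case, it would cost us mutants without creating a false histidine requirement. Prototrophic persisters will also survive, but they grow on the minimal replica and drop out. Poor velvet transfer or mixed colonies are unlikely to fool us after two purifications and repeated testing.

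We should also ask whether the strain or medium explains the pattern. MG1655 has a mild pyrimidine limitation, but it grows on M9-glucose without amino acids, and the parent tested alongside checks the plates. Rescue by histidine alone then identifies the requirement directly.

Several isolates from one flask could be siblings, because we grew the cultures before enrichment. That would matter if we were counting independent mutations or claiming different genes, but siblings are still perfectly good auxotrophs for a class. Some UV-induced mutations may occasionally revert, yet repeated failure to grow without histidine suggests adequate stability, and freezing limits further change.

We can read these isolates as histidine auxotrophs, most likely with defects in histidine biosynthesis, and the reduced count as consistent with successful enrichment. I'm confident that the risk of misidentification is small, so go ahead and freeze them as planned.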